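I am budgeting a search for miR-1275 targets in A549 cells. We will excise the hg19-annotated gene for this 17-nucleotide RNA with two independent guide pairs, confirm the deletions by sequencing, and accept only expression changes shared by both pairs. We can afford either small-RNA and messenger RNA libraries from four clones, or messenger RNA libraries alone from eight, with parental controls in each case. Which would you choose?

Off-target cutting is what reviewers usually raise, and requiring agreement between independent guide pairs deals with it. Your choice turns more on whether a missing gene can stand as proof of a missing product. That inference weakens when the product is tiny and its gene was located on an incomplete map. A coincidental match can get the credit, while a productive copy sits in sequence that was never assembled.

In your case, the mapped gene is on chromosome 6, and the omitted sequence is ribosomal DNA, where a short transcript from the spacer promoter covers miR-1275. Both guide pairs will spare those repeats. If they keep the mature RNA supplied, eight clones could agree beautifully that its real targets don't respond.

This is an unsettled point, on which labs' results differ. The repeats are transcribed, but that doesn't show that they yield mature miR-1275, and deleting the annotated gene can abolish its RT-qPCR signal in MCF-7 cells. You need to learn what happens in A549.

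Take the four clones with both libraries. Search a telomere-to-telomere assembly with the mature sequence, regarding the hits as candidates. When processing the small-RNA reads, retain multimappers and switch off ribosomal filtering, or the pipeline may discard the very reads you need. Check that the parental cells give enough miR-1275 reads to reveal a loss, and use RT-qPCR if they don't. Then compare mature levels in each clone with the parent, and analyse as nulls only those in which the RNA has disappeared.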